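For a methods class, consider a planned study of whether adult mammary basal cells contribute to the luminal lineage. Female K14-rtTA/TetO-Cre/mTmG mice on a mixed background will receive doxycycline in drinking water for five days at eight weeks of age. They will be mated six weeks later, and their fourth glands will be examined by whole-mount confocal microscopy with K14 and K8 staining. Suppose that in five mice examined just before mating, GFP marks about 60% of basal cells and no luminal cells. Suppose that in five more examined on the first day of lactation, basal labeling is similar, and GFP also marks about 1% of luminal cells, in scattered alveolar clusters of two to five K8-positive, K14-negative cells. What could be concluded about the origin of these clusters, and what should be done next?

It's tempting to say that basal cells made luminal cells during pregnancy. But GFP tells us only that Cre acted in a cell or its ancestor, so we need to know when that happened.

Could we be misreading thin green basal processes wrapped around luminal cells? Confocal clusters of K8-positive, K14-negative cells make that unlikely. Lingering doxycycline is also a weak explanation after six weeks of washout.

Could the pulse have labeled a few luminal cells that we missed? Five negative mice argue against it, and proportional growth wouldn't raise their share. We would need preferential expansion of rare founders, which should tend to give larger patches than two to five cells.

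What about recombination after mating? TetO-Cre can leak, and rtTA has some activity without doxycycline. Pregnancy changes hormones, transcription and proliferation throughout the gland, and even brief Cre expression leaves a permanent mark. Our clean pre-mating samples show that the system was tight in virgin luminal cells, but they don't test it in developing alveoli. Small, scattered clusters are just what late leakage could produce. Unfortunately, occasional late basal conversion would look the same, and neither would noticeably change the 60% basal labeling.

The two explanations do differ in their dependence on the pulse. If labeled basal cells are the source, withholding doxycycline should remove most luminal clusters along with the basal label. If luminal cells recombine on their own, the clusters should persist.

So we can't yet assign these clusters a basal origin. We should next take about five triple-transgenic littermates that never receive doxycycline through pregnancy, alongside pulsed animals, and score both lineages blind on the first day of lactation. Littermates matter because leakage could vary with the mixed background.

Since adult mammary lineages are largely self-sustaining, we should expect, with only moderate confidence, to find similar clusters in the untreated mice. Their absence across a comparable number of luminal cells would make a rare basal contribution much more credible.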